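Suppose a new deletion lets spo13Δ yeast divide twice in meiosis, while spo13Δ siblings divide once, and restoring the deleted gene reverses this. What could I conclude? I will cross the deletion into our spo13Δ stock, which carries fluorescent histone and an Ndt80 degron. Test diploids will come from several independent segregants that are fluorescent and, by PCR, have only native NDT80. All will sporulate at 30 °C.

Your pedigree includes a modified regulator of the process being scored. Such proteins can run low in ways that only mutants reveal. On Ndt80, a degron can cost about nine-tenths of the protein without auxin or its receptor TIR1. That suppresses spo13Δ while scarcely touching wild type, even when all strains share it.

To do so, however, the tagged allele must be in the cells undergoing the scored meiosis. Your segregants leave it behind, so both sides of your comparison make ordinary Ndt80.

You could therefore read the result in the usual way: the deletion suppresses the spo13Δ division defect, and the add-back ties the effect to that gene. Report the increase in cells dividing twice over their spo13Δ siblings, with its variation among your independent diploids.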